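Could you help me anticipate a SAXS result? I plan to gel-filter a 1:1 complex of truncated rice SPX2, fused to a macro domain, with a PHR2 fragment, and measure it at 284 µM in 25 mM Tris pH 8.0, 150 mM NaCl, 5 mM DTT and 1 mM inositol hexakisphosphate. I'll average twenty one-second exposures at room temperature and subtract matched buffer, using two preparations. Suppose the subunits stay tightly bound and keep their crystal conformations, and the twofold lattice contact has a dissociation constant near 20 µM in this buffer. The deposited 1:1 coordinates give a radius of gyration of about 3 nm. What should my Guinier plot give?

The radius calculated from the coordinates applies only if the 1:1 complex is the main scattering particle, so the first issue is how much of it pairs through the twofold contact. With free complex M and dimer D, the dissociation constant is M²/D = 20 µM, and M + 2D = 284 µM. These give about 49 µM free complex and 118 µM dimer, placing 83% of the material in 2:2 particles. Prior gel filtration does not prevent this, because the equilibrium re-establishes itself at the measurement concentration.

Scattering favours the larger particle further. A dimer scatters twice as strongly per unit mass at zero angle, so it supplies about 91% of the forward intensity. Its squared radius of gyration is the squared radius of one complex plus the square of half the distance between the two centres. A rough separation of 4–6 nm gives a dimer radius of 3.6–4.2 nm, and the mixture will fall only slightly below that.

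Interparticle repulsion could pull the apparent radius down, since the sample is roughly 16 mg/mL. With 150 mM salt, however, this is likely to be a modest correction that does not cancel the dimerization. Radiation-induced aggregation would push it up, but DTT and short exposures limit this, and comparing early and late frames would reveal it.

The Guinier plot should therefore give roughly 3.5–4.2 nm, well above 3 nm, with a forward intensity about 1.8 times that expected for the 1:1 complex. It may be quite linear and agree between preparations. For a sharper prediction, generate the twofold mate from the crystal symmetry and calculate a mixture containing 83% dimer by mass. A dilution series should lower the radius, although even tenfold dilution leaves about 56% in dimers. Approaching 3 nm would require a few micromolar or less, or a mutation disrupting the contact.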